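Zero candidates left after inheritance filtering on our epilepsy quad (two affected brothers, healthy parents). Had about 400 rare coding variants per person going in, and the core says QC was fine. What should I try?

My best bet is that the filter is too strict or is missing the right model. However, 400 variants is a normal starting count, and a quad often leaves only a handful, so zero can be real.

First, rerun each model separately. With two brothers, start with X-linked, checking that hemizygous calls are accepted and the mother is allowed to be a carrier. Then run homozygous and compound heterozygous models, pairing variants by gene. A rule that removes anything seen in a parent wipes out all three. Next, look for shared apparent de novo variants, allowing a few parental reads, because parental mosaicism is well recognised in epilepsy genes such as SCN1A. Also allow inheritance from a healthy parent, since genes such as DEPDC5 are incompletely penetrant.

The next suspect is a poor genotype in one person vetoing a good variant. Use a jointly called VCF, treat calls below about 10x or genotype quality 20 as unknown, and allow frequencies up to 1% for recessive models. For compound heterozygotes, list every gene where the brothers share two rare coding or splice-region variants, even without a known disease link, and use the parents afterward to rank and phase. If a variant is called in neither parent, view their reads whatever the genotype quality, since a carrier can be miscalled as reference, especially beside a repeat. Confirm promising pairs by Sanger sequencing all four.

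Then check sex and relatedness with Somalier or Peddy, as core QC may not cover swaps. Parent-child and sibling kinship should be near 0.25. Check the pedigree file's sample names and affected codes too.

The quickest way to separate these is to count survivors after each step. The brothers should share roughly half their rare variants, about 200, and nearly all should appear in a parent. Much less sharing, or many absent from both parents, suggests a sample or merging problem. If those counts look right, add a made-up variant or pair for each model to a copy of the VCF and see whether it survives.

If everything works, review epilepsy genes in each brother separately, ignoring inheritance, since their causes could differ. Call copy number variants, especially where a recessive gene has one convincing hit. After that, move to genome sequencing, with ARX or CSTB repeat testing if the phenotype fits.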